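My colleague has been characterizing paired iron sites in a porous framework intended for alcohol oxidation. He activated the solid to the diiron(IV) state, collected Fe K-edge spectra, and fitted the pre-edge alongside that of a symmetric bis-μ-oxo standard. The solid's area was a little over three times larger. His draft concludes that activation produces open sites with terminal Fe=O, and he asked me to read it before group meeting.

Pre-edge intensity comes mainly from 3d–4p mixing, which short, unevenly placed Fe–O bonds promote whether they bridge or not. Skewing a closed core can multiply its calculated area by about four, so his threefold excess shows only that some iron is strongly noncentrosymmetric. The computational basis for that factor is narrow, and he should recalculate it for this framework.

I would ask him to optimize symmetric closed, skewed closed, and open sites in their surroundings, trying different terminal protonation states and hydrogen bonds. Better calculated areas will not settle the matter, so he needs two further measurements.

The first is the Fe–Fe separation from EXAFS. As starting guides, closed sites sit near 2.8–3.0 Å and open sites at 3.2 Å or beyond. The second is a Mössbauer spectrum, simulated for every candidate from both computed isomer shifts and the observed quadrupole splitting. Skewing should drive the shifts apart, so a lone narrow doublet weighs against it. A pair could arise from either topology.

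His conclusion would be supported if the irons prove both distant and similar.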